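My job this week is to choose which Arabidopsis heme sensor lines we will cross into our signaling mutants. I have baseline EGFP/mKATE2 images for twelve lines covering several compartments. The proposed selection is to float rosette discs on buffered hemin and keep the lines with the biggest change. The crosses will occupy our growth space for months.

That ranking could select noise. Leaf discs on surfactant-free hemin may show no response, cytosol included, probably because little penetrates. I will instead feed the heme precursor 5-aminolevulinic acid (0.5–2 mM, kept dark) or inhibit synthesis with gabaculine (125–500 µM) for 24 hours. Good cytosolic, plastid and mitochondrial lines should read below mock with precursor and above it with inhibitor. Nuclei respond too weakly for this ranking. Reports are mixed, and the hemin evidence comes from Nicotiana benthamiana, so I will test hemin in parallel before choosing parents.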